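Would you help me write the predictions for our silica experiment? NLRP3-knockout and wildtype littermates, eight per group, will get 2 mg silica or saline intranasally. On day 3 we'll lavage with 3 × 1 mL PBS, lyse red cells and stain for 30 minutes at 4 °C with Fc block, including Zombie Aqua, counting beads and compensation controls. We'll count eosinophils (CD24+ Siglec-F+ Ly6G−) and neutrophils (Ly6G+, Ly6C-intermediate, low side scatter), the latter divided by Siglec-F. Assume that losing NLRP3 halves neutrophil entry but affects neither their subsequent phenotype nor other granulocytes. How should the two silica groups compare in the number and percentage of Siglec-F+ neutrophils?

The silica-treated knockouts should have about half as many Siglec-F+ neutrophils as the silica-treated wildtypes, while the percentage of neutrophils that are Siglec-F+ should be about the same.

Under your assumption, half as many neutrophils arrive, but each is just as likely to become Siglec-F+. The positive and negative subsets therefore shrink together. For illustration, if a wildtype lavage contains 400,000 neutrophils and 30% are Siglec-F+, that is 120,000 cells. The corresponding knockout would have 200,000 neutrophils, of which 60,000 are Siglec-F+, still 30%. Your counting beads will reveal the difference that the percentage leaves out. Keep total neutrophils as the denominator, because the percentage of all live lavage cells would tend to fall, by an amount that depends on the other cells present.

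Eosinophils also carry Siglec-F, and since their numbers would be unchanged, any counted as neutrophils would blunt the decrease and raise the knockout percentage. For that to matter, though, a substantial number would have to appear both Ly6G+ and low in side scatter. Eosinophils are characteristically Ly6G-negative with high side scatter, so your compensated panel separates them on two features. Neutrophils should also greatly outnumber them three days after silica. The few that might stray into the gate would not change the comparison.

You could write the prediction as follows: “On day 3 after silica, NLRP3-knockout mice will have approximately 50% fewer total, Siglec-F+ and Siglec-F− neutrophils in lavage fluid than wildtype littermates. The proportion of neutrophils expressing Siglec-F and the absolute number of eosinophils will be similar between genotypes. Saline controls of both genotypes will contain few neutrophils.”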